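Benchmarks of interaction predictors are meant to identify the model best at finding protein partners. However, self-binding is a comparatively easy guess, so a model that fills its top list with self-pairs can win while finding hardly any new partners.

Correlation in STED microscopy is meant to measure whether proteins lie together. A scarce protein gives weak, patchy signal, which probably lowers the coefficient without any change in location. Both scores shift with what is being sampled.

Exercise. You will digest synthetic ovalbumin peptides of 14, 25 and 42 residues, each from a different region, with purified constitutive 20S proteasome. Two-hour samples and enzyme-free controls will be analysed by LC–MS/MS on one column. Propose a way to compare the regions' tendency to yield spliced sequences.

Solution. The samples differ in size, and size can enrich a list for high-scoring items, creating a false winner. Like abundance in the images, length varies behind the score. Like self-pairs, end-containing products are frequent hits: about 50% are spliced, versus 13% of internal products, probably because single-cut fragments are plentiful. Pooling should flatter the 14-mer, even though it permits the fewest pairings.

First search the undigested peptides for synthesis faults, especially deletions, and remove products sharing those junctions. Such mimics can arise during digestion and so pass the controls. Next label products terminal if any part includes the substrate's first or last residue. Report each class's spliced fraction, compare regions on the internal one, and validate decisive products with independently synthesized substrate.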